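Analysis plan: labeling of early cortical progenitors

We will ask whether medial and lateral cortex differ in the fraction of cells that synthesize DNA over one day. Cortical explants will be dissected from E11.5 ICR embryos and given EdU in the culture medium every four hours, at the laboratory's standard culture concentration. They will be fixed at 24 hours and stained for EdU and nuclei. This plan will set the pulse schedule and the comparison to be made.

Schedule. Pup survival limits EdU timing when a mother is injected and her offspring are needed alive. In ICR mice, four-hourly injections at E10.5–E11.5 allow more than half to reach adulthood, whereas frequent injections at E11.5–E12.5, probably similarly timed, leave nearly all stillborn or abandoned. Such work should begin with four injections of 15 mg/kg, six hours apart, on the later day. Our tissue shares that strain and stage, but it receives EdU only after dissection. With no pregnancy to carry to term, litter loss does not restrict pulse spacing.

Outcome. For each explant, we will divide EdU-positive nuclei by all nuclei in fields sampled by a fixed rule. The counter will be blind to region.

Comparison. Medial and lateral explants from each embryo will be paired and treated identically. We will report the mean paired difference with a confidence interval, accounting for embryos that share a litter.

Decision. All cultures will receive EdU at 0, 4, 8, 12, 16 and 20 hours, as proposed.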